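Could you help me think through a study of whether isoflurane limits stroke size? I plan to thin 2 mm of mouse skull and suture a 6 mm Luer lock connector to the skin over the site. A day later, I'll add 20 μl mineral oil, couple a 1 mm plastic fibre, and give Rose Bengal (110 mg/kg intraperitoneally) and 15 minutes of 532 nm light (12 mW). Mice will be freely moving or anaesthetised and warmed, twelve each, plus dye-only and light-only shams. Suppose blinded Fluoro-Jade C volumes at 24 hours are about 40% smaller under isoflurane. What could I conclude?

Let's draw what holds the light over the brain. The fibre sits in a connector, the connector is stitched to skin, and mouse scalp slides over the skull. Under isoflurane, we illuminate one spot for 15 minutes. In an awake mouse, grooming, turning and tether drag can slide or tilt the fibre, so our groups may receive different insults.

How much movement would we need? A 40% reduction means the awake lesions are about 1.7 times larger. At equal depth, that is only about 30% more diameter, or roughly 0.2 mm of extra reach on each side of a millimetre-scale lesion. Skin can easily move that far, and our 2 mm window leaves room for it. Wandering does dilute the light, but we start at roughly 1.5 W/cm² for 15 minutes, so the newly exposed margins could well receive enough to clot. Neither sham reveals this, because dye alone and light alone should produce no infarct wherever the fibre points.

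We also have to ask whether the clotting stimulus is otherwise equal. Isoflurane alters blood pressure, cerebral flow and potentially the uptake of intraperitoneal dye, and warming does not equalise those. The size and direction of that effect are less predictable, but it could change the initial occlusion without protecting any neurons.

So we could conclude that lesions are smaller under anaesthesia in this setup, but not that isoflurane is protective, since fibre movement could plausibly produce the entire difference. We should cement the connector to the skull in both groups, use a fixed opaque aperture and a rotary joint, and check plasma dye levels and the early perfusion defect. Giving isoflurane only after identical awake inductions would test more directly whether it rescues tissue.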